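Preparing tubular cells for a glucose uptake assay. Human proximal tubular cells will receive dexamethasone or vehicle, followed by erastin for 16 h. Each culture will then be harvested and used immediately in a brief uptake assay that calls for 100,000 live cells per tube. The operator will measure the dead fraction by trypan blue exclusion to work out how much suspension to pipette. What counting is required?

1. Confirm what the count is for. Deciding whether dexamethasone worsens or limits erastin killing takes early and late readings, because there is a human tubular line in which it increases death at 16 h and decreases it at 24 h. Here the count only sets a pipetting volume. Death at another hour cannot alter how many cells are alive at harvest.

2. Resuspend each harvest gently and mix a sample with an equal volume of 0.4% trypan blue. Cells settle quickly, so sampling an unmixed tube gives the wrong concentration.

3. Count stained and unstained cells promptly in a hemocytometer, since prolonged exposure to the dye harms cells. Count every culture separately, because their dead fractions may differ.

4. Calculate live cells per mL as the mean unstained count per large square × 2 × 10,000. These factors correct for dye dilution and chamber volume.

5. Divide 100,000 by that concentration to obtain the volume in mL. Load the tubes from this one count and start the uptake assay.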